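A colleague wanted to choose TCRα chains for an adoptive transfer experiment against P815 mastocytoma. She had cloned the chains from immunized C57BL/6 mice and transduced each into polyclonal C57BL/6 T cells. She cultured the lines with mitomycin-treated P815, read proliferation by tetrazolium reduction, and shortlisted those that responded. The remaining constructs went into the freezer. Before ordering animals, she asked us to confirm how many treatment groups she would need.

The groups cannot be counted yet, because her shortlist may lack about half of the chains that confer P815 killing. T cells can kill a tumor without measurably proliferating against it. Splenocytes with the same MHC haplotype often reveal such chains, possibly because they offer better costimulation or more peptides. She should return to the whole panel and proceed as follows.

1. Prepare DBA/2 splenocytes, which share H-2d with P815, and C57BL/6 control splenocytes. Treat them with 25 µg/mL mitomycin C for 45 minutes at 37°C and wash three times. Combine 300,000 with 100,000 responders per round-bottom well.
2. Alongside these, treat P815 and syngeneic EL4 cells with 50 µg/mL for 60 minutes and wash. Combine 50,000 with 100,000 responders per flat-bottom well. Include responders alone.
3. Grow triplicates in 200 µL for 72 hours, read proliferation, and repeat independently.
4. Analyze each assay separately by ANOVA with Tukey's correction. A chain passes when its allogeneic response significantly exceeds its own backgrounds and the allogeneic responses of untransduced and vector-only cells.
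5. Advance every chain that passes either assay. Some respond only to tumor, so relying on splenocytes alone or demanding two passes would also lose killers.
6. Incubate candidates with untreated fluorescent tumor cells at 2:1 for 24 hours, add propidium iodide, and divide dead fluorescent targets by all fluorescent targets. Retain chains that kill P815 significantly better than control T cells do while sparing EL4.

The last step determines her treatment groups. It is essential because splenocytes may carry antigens that P815 lacks.

The expected loss rests on limited evidence, and she can measure her own by counting splenocyte-only hits that kill. She should also test some double negatives for killing, or all of them if there are few, since splenocytes cannot reveal a tumor-specific antigen unless supplied with it.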